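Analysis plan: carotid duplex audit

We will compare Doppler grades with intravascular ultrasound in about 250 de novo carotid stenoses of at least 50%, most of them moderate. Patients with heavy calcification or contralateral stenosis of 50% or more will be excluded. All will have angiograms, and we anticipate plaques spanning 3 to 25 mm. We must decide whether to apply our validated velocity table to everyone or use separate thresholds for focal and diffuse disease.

We will apply the single table and record total lesion length. Despite their added resistance, longer stenoses can show slightly higher velocities and so may be overgraded. Length is not established as the cause, and results differ between labs, so separate thresholds would be premature. We will regress log peak-systolic velocity on log lumen area and log length in our own cases. A supplementary correction will require a clearly positive length coefficient, better grading in held-out patients, and agreement between duplex and angiographic lengths. Otherwise, all grades will stand.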